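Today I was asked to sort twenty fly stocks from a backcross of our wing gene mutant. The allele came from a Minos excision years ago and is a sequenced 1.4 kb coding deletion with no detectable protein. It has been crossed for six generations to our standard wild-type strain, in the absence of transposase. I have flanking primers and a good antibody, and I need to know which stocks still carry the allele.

Do I need to stain them all? That matters with fresh excisions, where each chromosome may carry an unknown lesion and a normal band can conceal loss of protein. These crosses involved no new excision. I am following one known deletion against an ordinary wild-type chromosome, so band size answers the question.

I will run the flanking PCR on several flies per stock, with mutant, wild-type, heterozygous and no-template controls. A product 1.4 kb shorter identifies carriers, and two bands identify heterozygotes. I can keep the carrier stocks and discard the others.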